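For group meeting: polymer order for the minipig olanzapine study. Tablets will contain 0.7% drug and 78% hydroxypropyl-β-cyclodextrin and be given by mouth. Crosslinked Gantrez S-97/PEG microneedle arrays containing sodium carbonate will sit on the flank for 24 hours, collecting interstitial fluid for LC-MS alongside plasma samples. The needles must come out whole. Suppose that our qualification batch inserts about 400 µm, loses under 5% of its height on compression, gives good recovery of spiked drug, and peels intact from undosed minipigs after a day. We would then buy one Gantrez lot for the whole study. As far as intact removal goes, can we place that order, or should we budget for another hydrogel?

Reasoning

What could make needles fail in the study after passing qualification? The main difference is that the animals are dosed. So I ask whether anything in the tablet can reach the hydrogel and weaken it.

Could the cyclodextrin do so? It makes up most of the tablet, and a concentrated solution against the array might change its swelling. But these tablets are swallowed. Hydroxypropyl-β-cyclodextrin is poorly absorbed from the gut, so the flank should see traces at most. Could olanzapine? It will reach interstitial fluid, but as a very dilute weak base in a buffered liquid. I see no plausible way for it to cleave a meaningful share of the ester crosslinks.

What about the sodium carbonate? It reduces crosslinking and increases swelling, which softens the wet needles. Dry compression would not reveal that weakness, and neither would drug recovery. However, your qualification includes a full day in minipig skin with the same formulation. That tests the swollen state directly.

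Could that pass be misleading? Arrays that never entered the skin would also peel off whole. Insertion to about 400 µm makes this unlikely. Could dosed animals treat the patches differently? Sedation may make them lie down more, but undosed pigs also lie on their flanks and rub. I count that as a small difference.

Might the purchased polymer behave differently from the tested material? Lots can vary, but I expect little change with the same grade and curing conditions. Buying one lot also keeps the material constant throughout the study.

If qualification goes as described, I am confident that intact removal should carry over to dosed animals. Place the order. I would not budget for another hydrogel.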